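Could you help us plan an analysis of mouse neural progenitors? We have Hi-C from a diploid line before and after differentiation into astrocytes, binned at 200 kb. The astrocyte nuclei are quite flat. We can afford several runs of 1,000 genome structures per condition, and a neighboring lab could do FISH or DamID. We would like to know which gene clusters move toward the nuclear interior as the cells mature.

The decision that matters most is how far down you follow contacts between chromosomes.

1. Set the final interchromosomal cutoff to about 0.002 in both conditions, independently of the intrachromosomal cutoff. A contact of probability p occupies about S × p of S structures, so you will retain those present in two of your thousand. Such contacts are numerous enough to steer whole chromosomes. Stopping at 0.01, or even 0.008, skews radial positions and blurs A/B segregation.

2. Work downward in stages, for example through 0.1, 0.02, 0.008, 0.004 and 0.002. Within each stage, alternate between assigning contacts to structures and optimizing coordinates until convergence.

3. Repeat from independent starting configurations. Compare radial profiles and compartment segregation over the final stages. If stages differ more than repeats do, the positions still depend on the cutoff. Do not finish early because violations are low, since omitted contacts cannot register as violations.

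4. Test the positions against measurements withheld from fitting. FISH on several of your clusters would serve, as would TSA-seq or lamin DamID. Sensible distances within chromosomes do not establish correct placement.

5. If either library captured few interchromosomal contacts, add lamin DamID and FISH restraints together. A shortage between chromosomes harms global organization far more than a similar shortage within them. Consider DamID for the astrocytes anyway, because Hi-C alone can predict lamina association poorly in flat nuclei. Keep some data aside for validation.

6. Recalibrate if you change the bin size, population size or modeling method. Treat one population as the truth, simulate its contact map, and rebuild it three times at each of several cutoffs. Choose one that recovers the known radial profiles.

The basis for 0.002 is narrow, resting on idealized fibroblast simulations that leave lower values and ligation noise unexplored. Your FISH check is therefore especially valuable if either map is shallow or noisy.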